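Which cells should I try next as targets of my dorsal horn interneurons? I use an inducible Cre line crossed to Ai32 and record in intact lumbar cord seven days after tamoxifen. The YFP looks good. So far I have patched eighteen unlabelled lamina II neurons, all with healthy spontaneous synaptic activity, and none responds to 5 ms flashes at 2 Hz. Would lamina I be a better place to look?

Patch the YFP cells first, because they probably aren't firing. Seven days after tamoxifen, a flash may depolarize them by just a millivolt or two. Give the next mice three weeks or more. That figure comes from only one line, so confirm it by recording your labelled cells from rest under your usual light. Count spikes per flash at 0.1, 2 and 10 Hz, since even well-expressing cells can fail at 2 Hz. When they fire reliably, retry lamina II with ten 5 ms flashes at 0.1 Hz. Your eighteen negatives cannot yet exclude a connection.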